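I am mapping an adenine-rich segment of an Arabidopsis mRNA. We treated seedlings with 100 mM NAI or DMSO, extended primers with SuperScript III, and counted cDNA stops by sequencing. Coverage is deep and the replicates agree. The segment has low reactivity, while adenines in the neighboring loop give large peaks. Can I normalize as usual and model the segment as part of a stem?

Your signal arises when an adduct on a flexible nucleotide halts reverse transcription. Adenine can be misleadingly faint when TGIRT-III reads NAI adducts as mutations, but you counted stops, where adenine responds strongly, as your loop shows.

Go ahead with the standard analysis. Subtract the DMSO stop signal, normalize all four bases together, and fold with the adenine constraints included. The quiet segment is evidence of protection and supports a stem if a plausible partner strand exists. As always in living cells, a bound protein could also protect it.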